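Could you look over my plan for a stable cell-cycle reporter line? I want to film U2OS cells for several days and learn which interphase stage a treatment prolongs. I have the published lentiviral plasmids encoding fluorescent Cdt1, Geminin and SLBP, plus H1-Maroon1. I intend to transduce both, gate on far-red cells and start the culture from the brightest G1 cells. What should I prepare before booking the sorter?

Start with some cloning, because both of your gates could favor poorly cycling cells. Stably expressed lentiviral H1-Maroon1 can hold back U2OS growth, and you can assign G1, S and G2 without it. Confirm the EcoRI sites in the SLBP plasmid, cut out the fusion, religate the purified backbone and sequence the junction before packaging.

You will lose your only constant color, so add neomycin resistance to that vector and hygromycin resistance to the other. Select doubly transduced cells for four to seven days at doses set by kill curves.

At least 48 hours after a split, display Geminin against SLBP with Cdt1 as the color scale, and collect along the cycling trajectory. For G1, take low Geminin, moderate SLBP and modest Cdt1. Leave behind the cells with the strongest Cdt1 and SLBP, since many are quiescent or senescent. Low Ki67 and high p21 in a parallel culture will help locate them.

The growth concern rests on little evidence, so check your line against parental cells and film a complete untreated pilot.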